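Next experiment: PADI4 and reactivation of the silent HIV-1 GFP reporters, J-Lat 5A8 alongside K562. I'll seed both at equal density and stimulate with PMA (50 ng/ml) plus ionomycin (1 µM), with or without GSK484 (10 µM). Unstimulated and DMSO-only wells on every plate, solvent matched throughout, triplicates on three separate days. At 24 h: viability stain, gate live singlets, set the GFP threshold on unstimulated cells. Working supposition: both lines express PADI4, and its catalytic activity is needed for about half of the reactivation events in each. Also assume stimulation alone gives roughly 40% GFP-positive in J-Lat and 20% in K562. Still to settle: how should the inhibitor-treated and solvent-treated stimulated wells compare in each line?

If half of the reactivation events require PADI4 catalysis, full inhibition should remove half of the GFP-positive cells in each line. The question is whether the treatment would remove appreciably more or fewer.

Off-target suppression could remove more, since 10 µM is well above the biochemical potency of GSK484. However, cellular inhibition generally needs micromolar concentrations, the compound is selective for PADI4 over the other PADs, and this is a conventional working dose. To turn a halving into a three-quarters reduction, another activity would have to block half of the remaining events. Nothing here suggests an effect that large, and matched solvent and live gating limit the obvious artefacts. An inactive analogue such as GSK106 would strengthen attribution, but the prediction does not depend on it.

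Incomplete inhibition could remove fewer, because ionomycin raises calcium and GSK484 prefers the low-calcium form of the enzyme. Yet its biochemical potency remains submicromolar even at millimolar calcium, far above stimulated intracellular levels. Substantial inhibition is therefore likely, and even 80% blockade of the dependent events would leave roughly 24% and 12% positive, close to the ideal values.

The inhibitor-treated stimulated wells should thus show about half the GFP-positive fraction of their solvent-treated counterparts: roughly 20% versus 40% in J-Lat 5A8, and 10% versus 20% in K562. The absolute drops differ, at about 20 and 10 percentage points, but represent the same proportional dependence on PADI4.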